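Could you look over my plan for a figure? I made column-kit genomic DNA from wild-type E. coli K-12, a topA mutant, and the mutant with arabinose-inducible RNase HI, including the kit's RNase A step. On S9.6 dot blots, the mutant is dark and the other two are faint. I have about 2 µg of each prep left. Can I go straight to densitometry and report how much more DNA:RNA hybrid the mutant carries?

Not yet. S9.6 also binds double-stranded RNA, which can survive RNase A, accumulate in the mutant and decline with RNase HI overproduction. Your rescue therefore fits either molecule.

Take two 300 ng aliquots per strain in RNase III buffer. Give both 2 units of RNase III to destroy double-stranded RNA, and give one RNase H too. After three hours at 37°C, phenol/chloroform extract, precipitate and blot equal amounts together. For each strain, report the RNase III signal minus the double-digest signal, which should be nearly blank. Only that difference counts as hybrid.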